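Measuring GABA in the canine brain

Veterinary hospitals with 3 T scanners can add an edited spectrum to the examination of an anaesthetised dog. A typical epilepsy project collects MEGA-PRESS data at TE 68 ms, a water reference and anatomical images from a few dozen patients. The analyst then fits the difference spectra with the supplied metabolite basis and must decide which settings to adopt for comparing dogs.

The tidiest fit may be the least useful. Roughly half the edited 3.0 ppm peak is macromolecular, and a basis lacking that signal can compensate by stretching GABA until it also covers an unrelated feature at 3.2 ppm. The residual flattens while differences between patients become blurred.

Judge settings by drawing the average data, components, baseline and residual together. GABA should stay clear of 3.2 ppm, and the baseline should not climb into the peak. Accept leftover peaks to meet these conditions.

Where possible, add a 3.0 ppm Gaussian (two protons, 14 Hz full width at half maximum), use a stiff baseline and report its sum with GABA. Inspect this component for stretching too.

Good estimates should also increase with grey matter fraction. Rank-correlate the two, using water-referenced values without tissue correction and removing bivariate outliers, then compare settings by bootstrapping dogs. With a few dozen patients this test is weak, so the drawing takes priority. These recommendations rest on human spectra, and the drawing also shows whether they carry over to dogs.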